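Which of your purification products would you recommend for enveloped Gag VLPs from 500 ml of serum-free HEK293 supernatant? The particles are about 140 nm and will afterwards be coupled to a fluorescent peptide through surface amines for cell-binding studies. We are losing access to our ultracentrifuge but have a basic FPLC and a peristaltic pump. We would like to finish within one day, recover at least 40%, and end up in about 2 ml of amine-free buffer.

I would use a 300–500 kDa hollow-fibre tangential flow module of about 100 cm², followed by a Capto Core 700 column of about 5 ml or its equivalent.

Clarify at 2,000 × g and through 0.45 µm PES, then treat with nuclease. Using your pump, concentrate to 20 ml below about 0.3 bar transmembrane pressure and diafilter with five to seven volumes of PBS to remove competing amines. Collect the column flow-through, then reduce it to 2 ml in a 100 kDa centrifugal concentrator.

Allow six hours. Recovery of 40% is realistic, but check it on a trial run and rinse the fibres to recover retained particles.

Extracellular vesicles will co-purify and can take most of an amine-directed label, possibly because they offer more surface protein. Before crediting binding to VLPs, label a trial batch with fluorescently tagged Gag and image what fraction of Gag spots carry peptide. If few do, consider genetic display. For partial vesicle removal, try an anion-exchange monolith, followed by desalting into PBS.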